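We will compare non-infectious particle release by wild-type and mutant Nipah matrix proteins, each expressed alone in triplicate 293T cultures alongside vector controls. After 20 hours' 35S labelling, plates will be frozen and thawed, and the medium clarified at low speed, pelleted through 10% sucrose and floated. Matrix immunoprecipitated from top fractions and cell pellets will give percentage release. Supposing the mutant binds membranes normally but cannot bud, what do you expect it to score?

Let's follow the mutant protein through the steps. After 20 hours it sits on cellular membranes, with very little in the medium, while the wild type is both on membranes and in released particles. Then we freeze and thaw the plates with the medium still on the cells. That ruptures the cells and sheds membrane fragments and resealed vesicles, carrying matrix, into the liquid we are about to call the released fraction.

Does our purification remove them? The low-speed spin takes out nuclei and large debris but leaves small vesicles. Many of those pellet through 10% sucrose, and they then float because they contain lipid. Flotation rejects free protein and aggregates, but it cannot tell a budded particle from a piece of broken cell. The immunoprecipitation sees matrix in either.

We might hope this background cancels, but the vector control has no matrix and will look clean however much lysis occurs. Expressing release as a percentage corrects for expression, but does nothing about protein moved from cells to medium. And because the mutant binds membranes normally, it gets the full background. As a rough illustration, if true release is 10% for wild type and zero for the mutant, and thawing transfers 20% of cellular matrix into recoverable vesicles, we measure 28% and 20%. A complete defect then looks like about 70% of normal. The cellular pool is large enough that even modest fragmentation competes with real budding.

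So we should expect the mutant to score substantial apparent release, plausibly approaching wild type, although the exact value depends on how much membrane fragments. We should instead collect the medium from intact, unfrozen cells, clarify it before any freezing and lyse the cells separately. Checking the floated material for an internal membrane marker such as calnexin would reveal remaining debris. Harvested that way, the mutant should score near background.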